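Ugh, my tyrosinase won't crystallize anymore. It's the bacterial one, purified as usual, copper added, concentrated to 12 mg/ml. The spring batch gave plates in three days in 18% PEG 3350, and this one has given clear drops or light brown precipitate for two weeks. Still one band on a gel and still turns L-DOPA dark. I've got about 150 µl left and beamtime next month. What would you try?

I'd try microseeding from the spring crystals first. The enzyme is active and looks intact, so my best bet is that a small difference in the prep or the PEG has stopped it nucleating.

Crush a few old plates, even ugly ones, in 50 µl of their reservoir solution and make tenfold dilutions down to 1:10,000. Set up 12 to 22% PEG 3350 in the original buffer, using 1 µl protein, 0.8 µl reservoir and 0.2 µl seeds. Start with the stronger seed stocks, include unseeded controls, and spend about 30 µl.

If that isn't enough, these are the likely causes, in order:

- The copper or sample buffer differs. Excess copper promotes aggregation and oxidation, and tyrosinase can oxidise exposed tyrosines or trace phenolics without losing activity. Light brown is also how ordinary amorphous precipitate looks, so check the stock against white paper. If it's colourless, spin-desalt 40 µl into the exact spring buffer. If it's tan, make a new prep.
- The PEG has changed. Solutions acidify and accumulate peroxides with age, and lots vary. Check the reservoir pH and compare fresh solution with the old. Any leftover spring protein is your quickest test, since failure with that too points to the reagents.
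- The protein is aggregated or slightly clipped, which a gel and a DOPA test can both miss. Spin hard, remeasure the concentration, and use a few microlitres for DLS and intact mass. Aggregates call for gel filtration, and clipping for a fresh prep with protease inhibitors.

If you have no spring crystals, move the clear drops over reservoirs containing 22 to 25% PEG, which costs no protein. A 96-condition PEG/salt screen at 150 nl per drop takes only about 20 µl more.

With beamtime next month, start a backup prep now. Run gel filtration after adding copper and set trays that day. Freeze usable crystals as they appear, including any spring survivors, in reservoir plus 20% glycerol.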